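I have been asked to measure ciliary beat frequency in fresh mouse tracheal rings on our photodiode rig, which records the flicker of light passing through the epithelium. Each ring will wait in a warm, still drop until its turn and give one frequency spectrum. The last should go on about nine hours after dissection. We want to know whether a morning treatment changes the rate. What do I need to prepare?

The detector won't change what the tissue needs. Warm saline would stop the cilia within six hours, while serum medium adds expense and undefined ingredients. Potassium keeps them beating, and glucose prevents the later slowing. Though the glucose evidence is preliminary, the combination holds frequency for twelve hours about as well as complete medium. The rate also climbs with time, so each treated ring needs an untreated partner from the same mouse, read alongside it. I'll dissect into 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, and keep the drops small, static and at 37.5 °C.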